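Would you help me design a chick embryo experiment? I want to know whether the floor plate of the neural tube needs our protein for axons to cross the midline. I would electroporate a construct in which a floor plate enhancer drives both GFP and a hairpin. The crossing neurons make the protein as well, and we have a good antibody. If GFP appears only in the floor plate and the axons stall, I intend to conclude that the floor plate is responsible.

First, stain for the protein in knockdown and control-hairpin embryos, before and during crossing. Identify floor plate cells and neurons with independent markers, and compare each type with its control counterpart, whose signal must clearly exceed background.

GFP can miss depleted cells. In fly ovaries, c587-Gal4 knockdown of piwi depletes Piwi in unmarked cap cells. Should your enhancer do likewise, the neurons themselves could be defective.

Name the floor plate if it alone loses the protein. Otherwise, attribute stalling to one or more of the depleted types.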